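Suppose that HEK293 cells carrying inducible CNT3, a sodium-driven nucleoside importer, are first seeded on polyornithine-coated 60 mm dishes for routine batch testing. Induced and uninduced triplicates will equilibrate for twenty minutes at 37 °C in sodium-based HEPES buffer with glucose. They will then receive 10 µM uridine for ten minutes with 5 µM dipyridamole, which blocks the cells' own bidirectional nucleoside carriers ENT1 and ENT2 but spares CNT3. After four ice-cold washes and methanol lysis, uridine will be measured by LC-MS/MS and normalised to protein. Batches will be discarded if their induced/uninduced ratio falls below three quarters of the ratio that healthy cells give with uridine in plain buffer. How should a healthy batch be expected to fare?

At first sight dipyridamole should widen the ratio, since it stops uninduced cells importing uridine and stops induced cells leaking what CNT3 has pumped in. Sodium and glucose are present to sustain the gradient, so energy supply is no concern. Polyornithine helps the cells survive washing, and protein normalisation covers modest losses. Phosphorylation will hide some imported uridine, but that also happens in the reference condition.

The expectation of a lower background, though, comes from radiotracer uptake, where only the added uridine is visible. Our mass spectrometer also counts uridine that the cells make by breaking down RNA and nucleotides. In plain buffer, ENT1 and ENT2 let this escape, holding uninduced cells near or below the external 10 µM. With dipyridamole, that exit closes.

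Could ten minutes of trapping matter? Cells hold millimolar amounts of uracil nucleotides, with millimolar amounts again in RNA, and half an hour without amino acids or serum encourages RNA breakdown. Net conversion of just one percent would yield tens of micromolar uridine. Uridine kinase will recycle some, but the uninduced signal could still rise severalfold. The preincubation cannot prevent this because production continues, and blocked carriers also retain more during washing.

Induced cells would gain the same endogenous amount on top of a much larger signal. They would also retain more imported uridine, which might rescue the ratio, although accumulation slows as the sodium-driven pump works against a growing load. If the denominator doubles, the numerator must rise by half merely to reach our cutoff.

My forecast is that a healthy batch is at real risk of being discarded because trapped endogenous uridine compresses its ratio. I think that is somewhat more likely than not, with the balance of fluxes uncertain. We should use isotope-labelled uridine and measure that mass alone, and set the cutoff from healthy cells run under the identical dipyridamole protocol before rejecting anything.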